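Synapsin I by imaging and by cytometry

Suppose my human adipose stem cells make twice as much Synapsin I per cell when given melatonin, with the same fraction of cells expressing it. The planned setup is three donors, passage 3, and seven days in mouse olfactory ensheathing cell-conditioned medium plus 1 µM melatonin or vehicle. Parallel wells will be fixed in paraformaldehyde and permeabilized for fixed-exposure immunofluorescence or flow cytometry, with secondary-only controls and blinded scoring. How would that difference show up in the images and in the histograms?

I'll picture one of these cells through its week. It sits attached in conditioned medium while melatonin crosses its membrane and engages any receptors it has. Could seven days of that injure it, leaving me with rounded, autofluorescent survivors that only look brighter? That would take substantial damage or selective loss, and melatonin toxicity generally calls for concentrations hundreds to thousands of times higher than 1 µM. The vehicle cells share the same medium and solvent, so I don't expect poisoning to explain a difference.

On the last day, the cell's experience depends on its well. For imaging, it is fixed where it lies. For cytometry, it is first detached and spun, and spends some minutes rounding up and retracting its processes. Could it lose its Synapsin I then? The protein is intracellular, out of reach of trypsin, and turns over far more slowly than a harvest takes. Some could leave with torn processes, but erasing the difference would require treated cells to shed half their total while controls shed none. That seems unlikely with gentle detachment.

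Once fixed, the cell contributes its own autofluorescence and some nonspecific staining. This matters for the raw ratio: if background is 100 units and specific signal rises from 200 to 400, I see 300 become 500, or about 1.7-fold.

So I expect the same proportion of positive cells in the images, with brighter staining after melatonin and about twice the background-subtracted integrated intensity per cell, provided no pixels saturate. In the histograms, the positive population should move right by up to 0.3 log10 units, probably still overlapping the vehicle peak, while any negative peak stays put and their relative areas remain the same. Dim cells crossing the gate could slightly raise the apparent percentage positive, so I would report background-corrected median intensity for each donor, expecting close to twofold.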